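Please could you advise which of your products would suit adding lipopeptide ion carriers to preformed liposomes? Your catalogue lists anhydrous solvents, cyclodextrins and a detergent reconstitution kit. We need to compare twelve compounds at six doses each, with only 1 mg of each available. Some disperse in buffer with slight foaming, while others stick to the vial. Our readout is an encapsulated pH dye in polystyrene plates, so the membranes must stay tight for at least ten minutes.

Anhydrous DMSO is the best starting choice. Dissolve each compound in its original vial to recover stuck material, aiming for 5 mM (200 µL for 1 mg at 1,000 g/mol). Prepare the six doses in DMSO in glass, since aqueous dilutions encourage losses to surfaces. Some amphiphiles also transport poorly from water stocks. That may not apply to yours, so if you try buffer stocks, check them against DMSO, especially any negatives. Report stock solvent and concentration.

Add 1 µL per 200 µL of liposomes and mix without bubbles. Polystyrene and most liposomes tolerate this 0.5% DMSO, but run a ten-minute solvent blank. Check top doses for calcein leakage too, as lipopeptides can themselves disrupt membranes.

Methanol is the alternative if solubility is poor or you want to recover material by evaporation. Skip the detergent kit, because residues cause proton leaks. Keep cyclodextrins as a last resort, since they can retain your compounds or extract lipids.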